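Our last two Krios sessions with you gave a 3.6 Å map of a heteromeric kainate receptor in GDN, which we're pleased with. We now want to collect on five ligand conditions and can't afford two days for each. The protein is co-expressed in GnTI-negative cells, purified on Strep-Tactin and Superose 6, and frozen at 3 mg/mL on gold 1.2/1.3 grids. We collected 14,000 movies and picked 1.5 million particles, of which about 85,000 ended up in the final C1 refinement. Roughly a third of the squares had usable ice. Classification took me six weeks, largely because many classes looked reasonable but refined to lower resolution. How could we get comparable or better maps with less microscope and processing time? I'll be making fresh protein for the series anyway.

I'd change the purification first. One Strep step doesn't select for a defined heteromer, and Superose 6 can't separate tetramers of different composition. Such mixtures could explain plausible classes that refine poorly, although flexibility also contributes.

1. Put Twin-Strep on one subunit and His or FLAG on the other, then purify sequentially before SEC. Grow two to three times more culture to cover losses. This removes homomers but can retain 3:1 assemblies, so optimise the expression ratio by FSEC first.
2. Add a subunit-specific Fab if available, checking that it doesn't affect gating. It helps distinguish stoichiometries and prevents pseudosymmetric misalignment. Otherwise, use distinctive glycans to check assignments.
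3. Optimise ice on a screening microscope, varying blot time and trying 4 to 6 mg/mL. Split one preparation across all five ligands and bring only screened grids.
4. Use beam-image shift with live processing, stopping when resolution plateaus. You currently keep six particles per movie, so doubling that gives the same count from 7,000 movies.
5. Train a picker on your best particles, run heterogeneous refinement against your low-pass-filtered map, ab initio volumes and junk classes, then refine domain layers locally. The ab initio volumes help catch new ligand-induced states.

Pilot one condition for a day before booking the rest. If retention stays low, prioritise focused refinement of the ligand-binding and transmembrane domains.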